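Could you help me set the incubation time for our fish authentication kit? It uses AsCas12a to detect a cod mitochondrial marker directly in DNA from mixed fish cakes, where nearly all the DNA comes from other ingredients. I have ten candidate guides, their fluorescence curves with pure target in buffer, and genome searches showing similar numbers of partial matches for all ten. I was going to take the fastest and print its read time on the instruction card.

Reselect your guide in cod-free fish cake DNA before fixing the time. Background slows guides by severalfold different amounts even when their PAM-plus-seed decoys are equally common. Examine the eight guide bases beside the PAM. Favor five or more purines, then low GC, and avoid pyrimidine-rich seeds, especially uracil-rich ones. This ranking is untested in fish DNA, so spike target into your working background in triplicate and subtract no-target controls. Take the guide that reaches half its plateau soonest, and set the read time from its curves in that background.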